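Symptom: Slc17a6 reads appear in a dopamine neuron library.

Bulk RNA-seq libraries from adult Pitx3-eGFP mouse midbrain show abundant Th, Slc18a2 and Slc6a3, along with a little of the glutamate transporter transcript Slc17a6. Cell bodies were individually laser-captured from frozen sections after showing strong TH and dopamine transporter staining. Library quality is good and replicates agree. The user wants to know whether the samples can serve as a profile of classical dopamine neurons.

Each cell was chosen in tissue by its TH and transporter staining. Glutamate markers are a warning when adult cells are dissociated and pooled on Pitx3-eGFP alone, because that procedure enriches transporter-low neurons, about half of which are non-dopaminergic. Here, GFP did not decide identity, and no dissociation took place to favour those cells.

Proceed with ordinary normalisation and analysis, and describe the capture criteria in the methods. Some true dopamine neurons express Slc17a6, so a modest signal is no reason to discard the libraries or add another reporter.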